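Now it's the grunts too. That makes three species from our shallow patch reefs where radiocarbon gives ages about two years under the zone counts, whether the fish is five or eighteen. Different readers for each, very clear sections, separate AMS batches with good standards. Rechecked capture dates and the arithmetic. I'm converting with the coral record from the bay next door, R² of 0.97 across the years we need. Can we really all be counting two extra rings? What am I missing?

I doubt you're miscounting. The same gap across species, readers and ages points to what they share, which is the coral curve. On a post-bomb decline of about 2 to 2.5‰ a year, the coral need only sit 4 to 5‰ above what your fish record to make every fish look two years younger. Differences in flushing could do that, and a coral chronology dated two years late would look identical. Neither would affect R². Look up why that colony was chosen and which bands were sampled, but don't guess the offset from its setting. Runoff can lower Δ14C, yet even a coral near a river can read higher than local fish.

First, check that both datasets use the same radiocarbon convention. Mixing decay-corrected and uncorrected values shifts recent samples by about 6 to 9‰, so recalculate both from fraction modern.

Then run six to eight known-age samples from your reefs, spread over collection years and prepared like your cores. Use young-of-year otoliths or the edges of archived adult otoliths, milled about 0.2 mm deep along the ridges beside the sulcus, and date each to the midpoint of its growth. If the coral dates them about two years after they actually formed, the reference is responsible. Use their mean offset to adjust the curve, carrying its uncertainty into the ages. Don't estimate the correction from the adult cores, since that makes the validation circular. The coral's X-rays and seasonal Sr/Ca cycles can show whether bands were missed.

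If the known-age samples fall on the curve, look at the coring. A core dates the average time its carbonate formed, so a first-year core already falls about six months after hatching, and milling too deep adds more. Compare core masses with whole juvenile otoliths, section a few milled remnants, and take smaller cores if needed.

Only then would I suspect a shared reading convention, such as counting settlement or other early checks as annuli. Daily increments in juveniles will help locate the first true annulus.

If you can't get juveniles or edges, try dated shells from your reefs or an independent regional otolith series. Meanwhile, a gap that holds from five to eighteen is good evidence that the later zones are annual.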